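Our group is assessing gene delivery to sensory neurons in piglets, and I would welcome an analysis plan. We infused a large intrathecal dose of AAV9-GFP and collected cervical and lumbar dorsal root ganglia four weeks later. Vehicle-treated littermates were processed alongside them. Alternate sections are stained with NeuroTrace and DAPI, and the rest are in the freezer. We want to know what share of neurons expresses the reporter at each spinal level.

Most people would circle the NeuroTrace-stained neurons and ask how many are green. That assumes expression spares the counterstain. In heavily dosed mice, some brilliant GFP neurons lack Nissl signal, and satellite cell nodules take the place of others. I cannot say how much this happens in pigs, so look for both the missed cells and the injury.

1. Conceal treatment labels and turn off GFP. Trace stained neurons showing a nucleus, and call their number N.
2. Turn GFP on and inspect the spaces between your tracings, using exposures that leave nuclei discernible. Trace additional nucleated cells of neuronal size and shape, marking them Nissl-negative. List uncertain profiles separately. This search is what recovers the overlooked positives.
3. Note tight clusters of small nuclei, which may stand where neurons died, and leave them out of the totals.
4. Derive one GFP cutoff from the vehicle littermates. Count positives among the first tracings (P) and the additions (A).
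5. For each piglet and level, give both 100 × P/N and 100 × (P + A)/(N + A). The latter rests on reasoning and has not been validated.
6. Label some frozen sections with another neuronal marker to seek cells dark in both channels. Injured neurons may stain weakly for it too.
7. Have a blinded reader grade neighboring hematoxylin and eosin sections as showing no lesions, increased mononuclear cells, or nodules replacing one or several neurons. Where there are lesions, state transduction as a share of surviving neurons.
8. Compare neurons per section and size distributions with controls at the same level, without borrowing the mouse size boundary. Agreement makes extensive loss less likely, but quantifying loss needs stereology.

Healthy sections with hardly any additions would justify using NeuroTrace alone. Repeat the checks whenever you alter the dose, lot, transgene or collection time.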